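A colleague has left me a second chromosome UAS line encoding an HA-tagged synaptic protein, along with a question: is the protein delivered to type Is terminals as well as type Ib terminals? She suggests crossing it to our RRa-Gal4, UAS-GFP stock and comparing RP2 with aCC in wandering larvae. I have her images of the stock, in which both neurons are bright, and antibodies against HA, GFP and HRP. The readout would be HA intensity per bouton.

Above all, I must get the driver chromosome into the larvae from both parents. Her pictures show homozygotes, whereas her cross would give heterozygotes. In third instars, a single copy tends to label aCC alone, on muscle 1, and the second brings in RP2, on muscles 2, 9 and 10. I could easily mistake poor expression in RP2 for exclusion of the protein from Is terminals.

I will write D for the driver-GFP third chromosome and U for the tagged construct. Using double balancers, I will assemble U/U; D/D, then cross those flies to D/D and dissect U/+; D/D offspring. Should I switch to an insertion on III, I will have to recombine it onto D in females and verify every transgene before crossing to D/D.

Any balancer left in the parents needs a marker I can see in larvae, such as Tubby or fluorescence. A quick unmarked backcross is tempting, but three quarters of its offspring would have the wrong genotype.

For HA background, I will use D/D larvae without U, keeping driver and reporter doses equal. I cannot treat muscles 9 and 10 as untargeted territory in these animals.

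Next comes a pilot at my intended age and temperature, with one-copy larvae alongside. The evidence for this effect is only qualitative, and labs disagree, so I need to see it in our flies. I will stain for GFP and HRP, look for RP2 just posterior to aCC, and note what proportion of hemisegments have label on each muscle. I will not rely on extra heat or stronger antibody staining to replace a copy unless I have tested that.

Finally, I will confirm that each neuron makes the tagged protein and measure HA only in boutons traceable to that neuron. An empty RP2 terminal says something about delivery only when the cell has protein to deliver.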